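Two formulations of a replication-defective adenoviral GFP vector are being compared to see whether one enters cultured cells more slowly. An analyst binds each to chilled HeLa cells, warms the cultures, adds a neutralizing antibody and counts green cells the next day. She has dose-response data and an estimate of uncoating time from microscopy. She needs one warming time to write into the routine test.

Suppose bound vector yields N green cells without antibody, at a dose where counts are proportional to input. Adding antibody at time t leaves C(t) = N × E(t), where E is the fraction that this antibody treatment can no longer stop. Hence E(t) = C(t)/N.

Near E = 0, normal and delayed vectors both give few cells. At the plateau, both have caught up. A useful comparison therefore lies near E = 0.5.

Nothing in this definition makes uncoating an upper limit. Antibody might interfere with entry already begun, although that explanation is untested. Astrovirus half-escape can take more than double its genome release half-time, whereas metapneumovirus escapes in minutes.

She must therefore measure E with her reference formulation, cells and fixed antibody treatment. She should confirm that E(0) is near zero, then sample from five minutes to four hours, going earlier or later until warmed samples straddle 0.5. For those neighboring points,

t½ = t₁ + (0.5 − E₁)(t₂ − t₁)/(E₂ − E₁).

She then tests both formulations at t½, each with its own N. Lower E indicates slower entry.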